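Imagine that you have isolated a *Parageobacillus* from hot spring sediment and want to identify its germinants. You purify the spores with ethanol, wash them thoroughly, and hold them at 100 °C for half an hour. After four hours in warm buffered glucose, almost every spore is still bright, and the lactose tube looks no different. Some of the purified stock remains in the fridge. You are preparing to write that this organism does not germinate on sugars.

Go back to that refrigerated stock and repeat the assay without boiling. In this genus, ethanol activates spores, and so does heat, but heat applied after ethanol can virtually erase the sugar response, even with washing between them. Your negative may therefore reflect the preparation.

Incubate for four hours at 55 °C, with and without 100 mM glucose. Since the effect is documented in few strains, also run your original treatment, plus fresh water-washed spores both heated and unheated. If the single treatments work, keep just one from now on.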